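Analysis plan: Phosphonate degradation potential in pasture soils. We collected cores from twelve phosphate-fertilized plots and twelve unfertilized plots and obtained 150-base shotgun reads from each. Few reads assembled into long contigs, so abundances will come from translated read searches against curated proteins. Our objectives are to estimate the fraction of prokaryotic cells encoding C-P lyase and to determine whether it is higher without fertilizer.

Primary criterion. A fertilizer effect will be declared only if phnI, phnJ and phnM each support it and agree in abundance and taxonomy. A lone marker is inadequate because short matches to other proteins can overwhelm a rare pathway's signal, shrinking or inverting a treatment contrast.

Estimation. After establishing co-occurrence and mean copy number in carrier genomes, we will compute each gene's prevalence as H ÷ (L × C × S). H is hits, L is gene length, C is copies per carrier, and S is mean hits per unit length across ten universal single-copy genes.

Concordance. Within each plot, ratios departing from one by more than counting error and single-copy scatter will be flagged. Best-hit taxonomy will be tabulated by gene and treatment, and prevalence recomputed from lineages common to all subunits.

Discrepancies. Because an excess does not prove misassignment, we will inspect it for pileups on one reference segment and search it against a general database. We will also review reference breadth for the lowest gene.

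Reporting. All three estimates will appear as genetic potential. Unresolved cases will provisionally favor lower, taxonomically reasonable values.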